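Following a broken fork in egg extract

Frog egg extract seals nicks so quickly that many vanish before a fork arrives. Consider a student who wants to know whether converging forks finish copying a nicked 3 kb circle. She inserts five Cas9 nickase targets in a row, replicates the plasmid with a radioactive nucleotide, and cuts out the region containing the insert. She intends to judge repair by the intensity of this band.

The band's label comes from both unbroken and repaired daughters. Clustering five Cas9 targets breaks more daughters but can eliminate the repaired contribution, making competent extract look inactive. Obstruction by lingering Cas9 is the likely, unproven explanation.

She should instead alternate six tet operators with five same-strand Nb.BsmI sites, repeating every 23 bp, then nick and gel-purify the circles. Tet repressor, prebound for an hour and included in the extract, inhibits resealing while letting forks through. Expect nearly complete collapse, with synthesis recovering to about the level of a control lacking repressor.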